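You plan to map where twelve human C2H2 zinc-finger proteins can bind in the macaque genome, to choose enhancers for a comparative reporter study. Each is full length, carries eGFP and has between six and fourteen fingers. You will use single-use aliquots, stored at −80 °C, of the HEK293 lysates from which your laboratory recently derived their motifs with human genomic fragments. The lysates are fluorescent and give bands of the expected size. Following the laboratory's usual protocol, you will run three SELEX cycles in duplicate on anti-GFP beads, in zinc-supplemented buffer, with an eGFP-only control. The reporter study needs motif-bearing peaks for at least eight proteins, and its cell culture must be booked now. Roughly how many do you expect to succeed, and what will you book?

The most useful fact is where these lysates came from. An untested collection of zinc-finger proteins would suffer many failures, because some fold poorly, need partners or do not recognise a specific sequence. Your twelve have already yielded motifs from genomic fragments, using these same preparations in your own laboratory. They have passed the hardest filter, so a general success rate would be too pessimistic.

Could they have deteriorated? Fluorescence and correct band size do not prove that the fingers are folded, since GFP can outlast its fusion partner. But recent, single-use aliquots at −80 °C have avoided repeated thawing, and the buffer supplies zinc. I see little reason to expect widespread loss of activity.

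The real change is the DNA. Macaque and human sequences are roughly 93% identical where they align, and a genome that large should contain many matches to most motifs. Long finger arrays are more selective, but they seldom use every finger and usually tolerate some mismatches. A protein that mainly recognises a repeat family restricted to apes could lose its best sites. That might cost you one or two proteins, but is unlikely to cost five.

Three cycles could favour strong sites or amplify sticky fragments, yet this is your established protocol, and the duplicates and eGFP control should expose most artefacts. Binding to naked DNA will not establish enhancer activity, but that is what the reporter study is for. The one failure that could affect all twelve together is a poor macaque library, because it is the only new shared ingredient.

I expect about eleven proteins to give motif-bearing peaks, with ten to twelve the likely range. Book the cell culture for the full reporter study now, with capacity for twelve, and check the macaque library's fragment size and complexity before thawing the lysates. My judgement is that you have better than nine chances in ten of reaching the eight you need.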